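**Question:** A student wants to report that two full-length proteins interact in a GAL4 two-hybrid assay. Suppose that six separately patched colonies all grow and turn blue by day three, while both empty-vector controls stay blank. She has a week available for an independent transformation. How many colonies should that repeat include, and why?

**Model answer:** A few individuals are representing a population, which is risky when a response belongs to a minority and gets lost among the rest. Some real interactions activate reporters in only 5–20% of colonies. Small samples then give false negatives and pools grow marginally, so 50–100 colonies must be scored singly.

That difficulty depends on responders being scarce. Six positives out of six would be extremely unlikely at those frequencies, and the clean controls argue against background activation. Her claim also rests on no negative result for a test pair.

Another six colonies, with the same controls, are therefore enough. If nearly all respond again and the controls remain blank, she can report the interaction.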